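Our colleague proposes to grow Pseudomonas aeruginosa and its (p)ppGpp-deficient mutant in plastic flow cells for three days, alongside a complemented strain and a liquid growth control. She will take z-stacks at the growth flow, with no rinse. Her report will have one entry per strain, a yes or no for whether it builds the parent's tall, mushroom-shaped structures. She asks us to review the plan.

Her only endpoint is the presence of tall structures, and she will look for them in undisturbed channels. That makes the routine plan sufficient.

Mutants like hers can leave residual aggregates whose attachment is uncertain. This becomes a problem when someone compares biomass, or calls a defect partial or complete, because the answer may depend on whether the residue is counted. That work calls for a time-lapse and for images of both strains before and after a matched flush.

She is making neither kind of claim. A low scatter of clumps earns a "no" whether it is attached or loose, and a flush could not turn it into mushrooms. Since she does not rinse, she also runs no risk of washing structures away before seeing them. Her controls cover poor growth and unrelated mutations.

She should define a qualifying structure in advance, sample the same positions along every channel, and word the result as the presence or absence of the parent's architecture. We approve the plan as written, with the stacks scored as they stand.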